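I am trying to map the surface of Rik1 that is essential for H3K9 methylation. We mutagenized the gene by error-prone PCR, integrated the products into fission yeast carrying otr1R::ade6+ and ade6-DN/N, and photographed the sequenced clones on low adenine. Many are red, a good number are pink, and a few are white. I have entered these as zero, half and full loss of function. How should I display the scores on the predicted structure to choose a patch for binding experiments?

These colors arise because cells short of Ade6 accumulate a red pigment, and expressing the reporter reduces it. How much color remains after heterochromatin is lost depends on the endogenous allele. A clr4∆ strain is nearly white with ade6-m210 but definitely pink with ade6-DN/N. Your "half" scores may thus include the true nulls, and your map could highlight the wrong residues.

Rescore before drawing it. Grow the clones together with the parent, clr4∆ and rik1∆, all in your reporter background. Findings vary among groups, so let these controls establish the null shade on your medium. Mark clones matching them as candidate nulls.

Leave whiter clones unscored for now. They might carry a second change affecting chaperones, transcription or pigment synthesis. Backcross them and measure reporter RNA by RT-qPCR.

Confirm candidate nulls by H3K9me2 ChIP, looking for background signal at dg and tlh relative to act1. Then highlight the confirmed single substitutions that leave protein levels normal, and choose a surface cluster of those for your binding experiments.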